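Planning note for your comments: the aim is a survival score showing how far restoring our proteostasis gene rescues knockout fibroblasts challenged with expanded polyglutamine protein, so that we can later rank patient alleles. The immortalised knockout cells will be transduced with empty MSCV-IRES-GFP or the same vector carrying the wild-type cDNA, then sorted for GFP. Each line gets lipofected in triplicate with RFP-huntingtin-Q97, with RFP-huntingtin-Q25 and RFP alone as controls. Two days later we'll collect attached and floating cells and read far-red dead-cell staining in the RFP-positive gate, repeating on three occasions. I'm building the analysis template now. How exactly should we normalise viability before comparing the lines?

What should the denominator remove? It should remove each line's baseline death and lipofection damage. What must it leave in? Any death that the gene prevents. Could Q25 cause some of that? It might. It is an overexpressed fragment in cells with impaired proteostasis. Even RFP is another protein to fold and clear, on top of the vector's GFP. If either kills mainly knockout cells, the denominator falls only in that line. Its score moves towards one, and rescue shrinks or disappears.

Would your controls reveal this? Not reliably. Q25 and RFP could be equally toxic, and their agreement would look like proof that both were harmless. Low raw values could be blamed on lipofection. Three occasions would just repeat the bias. You need a reference that receives the reagent but no construct.

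So add wells with lipofection reagent and no DNA for every line on every occasion. They have no RFP, so apply only the other gates. Average the triplicates, then divide the dye-negative fraction for RFP, Q25 and Q97 each by that line's reagent-only fraction. Keep the raw reagent-only values visible, since those could differ too.

Use Q97 over reagent-only as the survival score, with both controls beside it, and compare lines paired by occasion. Dividing by RFP is justified only if it stays near one in every line. Give each patient allele line the same four conditions when you come to rank them.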